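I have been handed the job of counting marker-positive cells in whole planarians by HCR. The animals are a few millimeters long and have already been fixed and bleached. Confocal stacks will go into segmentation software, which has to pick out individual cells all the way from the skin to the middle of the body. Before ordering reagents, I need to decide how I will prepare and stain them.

My habit would be proteinase K, but digestion mainly helps probes get in and leaves each cell barely brighter. My software needs brightness too. I will therefore incubate the bleached animals in DEEP-Clear S1 for 30 minutes at 37°C, which markedly improves both, and rinse before prehybridizing. Adding the protease would gain me nothing. I will wash probes out at room temperature instead of 37°C for roughly triple the signal, checking specificity with a biological negative because cooler washes are less stringent. I must also avoid mounting in Scale S4, which abolishes the fluorescence.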